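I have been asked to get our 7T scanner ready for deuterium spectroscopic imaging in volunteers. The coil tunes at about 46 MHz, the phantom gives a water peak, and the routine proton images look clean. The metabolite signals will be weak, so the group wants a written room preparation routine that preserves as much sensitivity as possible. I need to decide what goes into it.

The proton images tell me little about interference at 46 MHz. My instinct is to turn the lights off, but the wall switch may leave their drivers and power supplies energised. Any noise they make would then appear with the lamps both lit and dark, and comparing those two states would falsely reassure me. My reference has to be the lighting circuit isolated at its breaker.

First I will ask facilities to find and label that breaker, which may be in the technical room. They must confirm that operators may switch it, and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available.

With a phantom in the coil and the RF door closed, I will record deuterium noise without transmitting, at fixed gain and bandwidth. I will cycle through lights on, wall switch off and breaker off several times to separate real differences from drift. For each state I will inspect every channel's standard deviation and spectrum, plus the covariance between channels.

Dividing a state's standard deviation by the breaker-off value gives R. That state keeps 1/R of the SNR and needs R² times the averaging. If R were 1.2, I would lose 17% of the SNR or scan 44% longer.

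Unless the wall switch proves equally quiet, every session will run as follows.

1. Settle the volunteer, warn them about the darkness and close the RF door.
2. Turn off the lighting breaker, even if the room is already dark.
3. Confirm that we can monitor the volunteer, and compare a short noise scan with a similarly loaded breaker-off reference. If there is excess noise, check other powered equipment and the door seal.
4. Keep the breaker off throughout acquisition, and restore it before bringing the volunteer out.

Noise prescans and calibration phantoms need the same room state, since transferring coil weights assumes similar noise covariance.

This practice comes from a single installation, so our own measurements must decide whether we need it. I will retest after any lighting changes.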